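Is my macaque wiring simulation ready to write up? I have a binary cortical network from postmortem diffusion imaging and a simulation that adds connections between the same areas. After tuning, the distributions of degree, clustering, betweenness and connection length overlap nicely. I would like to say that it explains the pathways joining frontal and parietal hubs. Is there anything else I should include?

That claim could credit your simulation with pathways it never produced. In human networks, the largest gap across those four cumulative distributions, max(KS), responds more when short edges are moved at matched length, mainly through clustering. Yet moving long edges shifts hubs more. Good overlap chiefly vouches for local structure.

Count the long connections directly. In short, middle and long bands, report the share of real edges recovered and the share of simulated edges that are false. Rank-correlate the areas' degrees too.

The human cutoffs of roughly 30 and 90 mm need rescaling, and the effect itself needs checking in macaques. Progressively swap each edge once for an absent one of similar length, going shortest-first, longest-first and randomly. Average about 30 runs, following all four gaps and degree correlation.

Before saying "explains", compare against distance-only and smoothed-random-map rules, and against agreement between real animals at matched parcellation and density. If your rule's favorite long edges exist no more often than others of similar length, revise the rule.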